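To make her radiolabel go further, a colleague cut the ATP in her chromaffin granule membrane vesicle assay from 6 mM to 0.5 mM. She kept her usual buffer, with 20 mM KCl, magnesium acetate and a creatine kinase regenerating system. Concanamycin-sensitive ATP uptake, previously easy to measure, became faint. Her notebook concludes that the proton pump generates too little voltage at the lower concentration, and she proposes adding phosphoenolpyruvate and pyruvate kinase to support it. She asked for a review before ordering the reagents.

The buffer should be adjusted before the pump is blamed. The best chloride concentration falls as ATP falls, so 20 mM, which is reasonable at 6 mM ATP, lies well into the inhibitory range at 0.5 mM. Less substrate will lower uptake somewhat, but excess chloride probably adds a large, avoidable loss.

She should keep creatine phosphate and creatine kinase and test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride at the new ATP level, balancing with potassium acetate and subtracting a concanamycin blank at each point. The peak will probably lie at or a little below 5 mM, although that estimate rests on limited bovine data. She should adopt the peak she finds and titrate again whenever ATP changes.

Oxonol V will test her voltage explanation directly. Most of the signal normally persists even when chloride has abolished uptake, and boosting the potential with nigericin does not rescue transport.

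She should also skip the order. Phosphoenolpyruvate halves uptake at roughly 20 µM. Sulfate and phosphate do so near 3 mM and should stay out too.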